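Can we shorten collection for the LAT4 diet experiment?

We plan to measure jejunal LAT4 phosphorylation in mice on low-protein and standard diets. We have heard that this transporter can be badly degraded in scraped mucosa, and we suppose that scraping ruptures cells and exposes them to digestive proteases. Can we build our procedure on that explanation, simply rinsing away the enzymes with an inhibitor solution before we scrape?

That explanation is possible, but the cause is unknown. Scrapings can be unusable where washed villi give quantifiable blots, yet the comparison is not like-for-like. Washing, inhibitors, EDTA, tissue amount, animals or diet could account for it, so rinsing cannot be assumed to rescue scrapings.

Use villi, adding protease and phosphatase inhibitors at collection and lysis. From step 2, stay at 0–4°C and use calcium- and magnesium-free PBS.

1. Open the jejunum lengthwise at room temperature. Remove contents and mucus gently so the mucosa stays attached.
2. Cut 1–2 cm pieces. Wash three times in 20 mL PBS, shaking hard for 10 seconds each time to remove residue.
3. Rotate slowly for 30 minutes in PBS with 2 mM EDTA to loosen the epithelium. Discard the liquid.
4. Release villi with five gentle inversions in 20 mL PBS and collect the supernatant. Repeat with 15 vigorous inversions, keeping fractions containing villi.
5. Pellet at 1,500 rpm for five minutes. Resuspend in PBS to wash, and pellet at 1,000 rpm for three minutes.
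6. Break the cells with two five-second sonications in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5.
7. Remove debris at 2,000 × g for 15 minutes. Spin the supernatant at roughly 100,000 × g for one hour to collect membranes.
8. Resuspend in 30 µL of that buffer, snap-freeze and store at −80°C.
9. Incubate 15 µg protein in reducing Laemmli buffer for 20 minutes at room temperature, then blot.
10. Calculate (phosphorylated LAT4/actin)/(total LAT4/actin) to correct for loading and abundance. Confirm antibody specificity with knockout tissue.

Should scarce tissue force scraping, first divide spare jejunum among direct scraping, scraping after inhibitor washes and villus isolation. Lyse and blot identically, and require full-length LAT4 preservation equal to that in villi. For this diet experiment, schedule villus isolation.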